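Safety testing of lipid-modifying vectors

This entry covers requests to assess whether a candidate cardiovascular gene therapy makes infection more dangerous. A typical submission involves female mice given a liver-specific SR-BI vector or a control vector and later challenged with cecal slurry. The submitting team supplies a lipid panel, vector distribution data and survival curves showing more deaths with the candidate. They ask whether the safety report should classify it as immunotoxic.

1. Stain resting and septic adrenals with Oil Red O, and score the percentage of cortex occupied by droplets. Excess liver SR-BI can nearly exhaust these HDL-fed stores without adrenal expression, so distribution data and plasma lipids cannot clear the glands.

2. Compare corticosterone between groups 24 hours after challenge. An inadequate rise can cause deaths that resemble immunotoxicity.

3. Before classifying the candidate, split both vector groups into steroid and vehicle arms to test that explanation. At challenge, give 6α-methylprednisolone (1.6 mg/kg) and fludrocortisone acetate (40 µg/kg) subcutaneously in saline with 3% dimethyl sulfoxide (20 mL/kg). Halve the doses for four further daily injections.

4. Score benefit against vehicle within each vector group, because steroids can erase a gap by increasing control deaths.

5. Report an adrenal contribution when rescue, lipid and hormone results agree, since steroids also reduce inflammation directly. Without rescue, investigate other causes.

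6. Pilot the procedure locally, because its limited support comes from male transgenics and may not extend to females, vectors or slurry.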